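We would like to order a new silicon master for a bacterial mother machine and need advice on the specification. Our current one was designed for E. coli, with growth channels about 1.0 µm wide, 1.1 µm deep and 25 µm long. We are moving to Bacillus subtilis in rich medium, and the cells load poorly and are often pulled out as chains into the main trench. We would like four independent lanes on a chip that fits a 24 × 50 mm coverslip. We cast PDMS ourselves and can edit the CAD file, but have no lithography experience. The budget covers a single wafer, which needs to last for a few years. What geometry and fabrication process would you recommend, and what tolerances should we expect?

I would order a two-layer master from a foundry, with channels about 1.4 µm deep. Since you have one wafer, include blocks of 1.2, 1.4 and 1.6 µm widths and 25, 50 and 75 µm lengths in every lane. Extra width helps loading and length helps retention, although long channels can starve the mother without shallow side channels.

Use trenches about 100 µm wide and 25 µm deep, with lanes 4 mm apart.

Specify stepper or electron-beam patterning and dry-etched silicon for durable growth channels, with SU-8 trenches. Expect roughly ±0.1 to 0.2 µm in width, ±10% in depth and 1 to 2 µm alignment, so overlap the layers by 5 µm.

Request silanisation and measured dimensions, and cast routinely from epoxy replicas. Chains may still pull out, so consider a low-chaining strain.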